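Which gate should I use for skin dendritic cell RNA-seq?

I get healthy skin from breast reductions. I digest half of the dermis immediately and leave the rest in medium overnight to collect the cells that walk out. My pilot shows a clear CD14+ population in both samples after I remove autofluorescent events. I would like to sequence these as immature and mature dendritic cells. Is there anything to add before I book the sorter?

Sorting on CD14 alone is customary, but it compares a mixture with one of its ingredients. Even without autofluorescent cells, your digest includes CD1c− macrophages, which stay put while the CD1c+ dendritic cells walk out. Macrophage genes would therefore seem to switch off during maturation.

Add CD1c and **collect CD14+CD1c+ cells from both samples**. Give each its own fluorescence-minus-one control, and keep dim positives because culture lowers CD1c slightly. Findings vary between labs, so digest your leftover explant and confirm that the CD1c− cells stayed there and are rare in the medium.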